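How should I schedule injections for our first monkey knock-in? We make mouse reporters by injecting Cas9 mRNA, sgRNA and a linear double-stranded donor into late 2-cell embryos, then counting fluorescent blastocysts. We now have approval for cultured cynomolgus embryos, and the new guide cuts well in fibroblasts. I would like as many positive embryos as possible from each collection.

Inject at the zygote stage, once two pronuclei appear. Start looking about six hours after sperm injection. The mouse 2-cell advantage does not appear to carry over: expect far fewer positives at two cells and fewest at four, although that is nearer monkey genome activation.

For further gains, suppress competing end joining by adding CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each.

Evidence for this stage ranking is narrow, so you can test later injection, but adopt it only if it beats zygotes injected alongside.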